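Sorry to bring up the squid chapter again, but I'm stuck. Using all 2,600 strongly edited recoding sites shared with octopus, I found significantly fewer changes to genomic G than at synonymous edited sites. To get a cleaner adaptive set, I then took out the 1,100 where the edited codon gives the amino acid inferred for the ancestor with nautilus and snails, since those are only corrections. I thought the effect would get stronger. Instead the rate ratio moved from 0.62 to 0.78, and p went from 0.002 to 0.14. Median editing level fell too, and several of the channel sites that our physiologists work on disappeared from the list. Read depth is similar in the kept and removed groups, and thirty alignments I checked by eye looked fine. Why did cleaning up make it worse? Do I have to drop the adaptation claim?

You needn't drop it yet. Your cut probably removed real signal, since restoring an ancestral amino acid shows only that G was once tolerated, which adaptive editing also requires. Pure corrections should become genomic G at least at the neutral rate, yet your numbers suggest a ratio near 0.4 for the removed sites. You also lost power, and restorative sites tend to be strongly edited, hence the lower median.

Keep all 2,600 as the primary analysis and report both subsets. Fit one model with class and editing level, bootstrapping by gene, to see whether the classes really differ. Apply the same ancestry split to the synonymous controls, since sorting by ancestral state can itself shift rates.

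Whether shared recoding sites become G less or more often than synonymous ones is disputed, so vary your species set and your rule for calling ancestral editing, one at a time.

If the sites still avoid G, that argues for editability being useful in the set as a whole. If these checks erase the effect, soften the claim. The remaining 1,500 alone are inconclusive.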